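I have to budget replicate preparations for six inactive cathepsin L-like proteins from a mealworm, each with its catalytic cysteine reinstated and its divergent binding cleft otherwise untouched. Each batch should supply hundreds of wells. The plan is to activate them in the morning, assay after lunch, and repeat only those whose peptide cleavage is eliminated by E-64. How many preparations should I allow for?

Running short of protein is no concern with hundreds of wells per batch.

My count depends, though, on a filter that asks for recognition by a second molecule. Recognition has requirements of its own, so true positives can drop out. In heparin analysis, an enzyme used to identify end sugars lacking a sulfate leaves many such sugars uncut, probably in part because it is fussy about the adjacent one. E-64 could be equally selective among my clefts, and I would budget for too few revived enzymes.

For these proteins that is only a suspicion. The precedent is one restored cathepsin B paralog, which is active but inexplicably resists E-64, goes unlabeled by an active-site probe, and soon consumes itself. Waiting until afternoon could therefore cost me positives too.

I will start with twelve preparations, pairing each mutant with its inactive parent. I will sample activation densely over the first five minutes and less often afterward, assay each sample immediately, and titrate E-64 from 0.01 to 100 µM separately. That should reveal any fleeting or resistant activity. Every mutant whose rate rises with processing and concentration, while the mock and its processed, surviving parent remain silent, earns a second pair of preparations regardless of inhibition. I should allow for up to twenty-four.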